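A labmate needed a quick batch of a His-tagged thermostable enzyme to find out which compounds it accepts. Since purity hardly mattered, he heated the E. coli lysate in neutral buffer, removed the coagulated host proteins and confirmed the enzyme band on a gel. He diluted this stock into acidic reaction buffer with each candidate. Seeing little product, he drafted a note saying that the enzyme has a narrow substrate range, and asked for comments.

The conclusion is premature. His gel shows that the enzyme was soluble at neutral pH, but heat-enriched protein can largely precipitate on acidification, making good substrates look inactive. The most useful change is to omit heating and keep the enzyme near neutrality until the reaction is mixed.

1. Work out the requirement as mg = µM × mL × kDa / 1000. For example, 2 mL of a 50 kDa enzyme at 30 µM takes 3 mg. Size the culture from the enzyme's own yield.
2. Lyse the cells for an hour at 37 °C in 0.1 M Tris pH 8.0 containing 1 mg/mL lysozyme and 0.1 mM PMSF, then clarify.
3. Capture the enzyme on a little cobalt or nickel resin, and wash with neutral buffer.
4. Elute in a small volume of 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4, since acidic elution can reduce recovery. EDTA brings stripped metal along and is unsuitable if the enzyme needs a chelatable metal. About 240 mM imidazole also works, but can disturb product derivatization and recovery, so test it or desalt.
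5. Introduce the acidic buffer during reaction assembly, along with cofactors and substrate. Measure the resulting pH, because the eluate also buffers.
6. Before using the whole batch, keep an aliquot at the final pH, concentration and temperature for the length of the assay. Centrifuge it, run supernatant and pellet on SDS-PAGE, and verify that a known substrate is converted.

The case against heating rests on qualitative evidence for a single reductase, and the cause is unproven. Heat might subtly damage the enzyme, or leftover host material might aggregate with it. He should therefore put his heated stock through step 6 too. If it passes, he can keep using it. If it fails, the screen needs repeating.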